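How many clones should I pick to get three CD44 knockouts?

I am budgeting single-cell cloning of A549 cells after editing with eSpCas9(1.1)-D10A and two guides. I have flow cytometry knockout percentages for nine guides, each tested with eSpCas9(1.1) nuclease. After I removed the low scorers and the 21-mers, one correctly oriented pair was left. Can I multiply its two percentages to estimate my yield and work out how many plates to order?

Those percentages arise from single guides directing cuts in both strands, so they cannot reliably predict paired nicking. Your discarded guides, including the 21-mers, might form better pairs, although that needs testing. Restore them and transfect all opposite-strand, PAM-out pairs within about 100 bp with your nickase, independently three times. Compare (day 10 knockout fraction − background) / day 3 transfected fraction, and confirm the winner. Then divide three by its raw knockout fraction in the population you will clone. That many surviving clones yields about three knockouts on average, so pick extra.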